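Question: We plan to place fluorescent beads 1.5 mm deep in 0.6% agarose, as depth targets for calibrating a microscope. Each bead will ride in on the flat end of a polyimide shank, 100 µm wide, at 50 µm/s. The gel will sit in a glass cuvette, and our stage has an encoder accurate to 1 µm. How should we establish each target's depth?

Best answer: Stage error would be most people's concern, but your encoder takes care of that. Consider instead that you are pushing through something that can either part or retreat. When a material is squeezed ahead of a tool, some of the travel goes into deformation, and load builds while the tip gains little ground.

Your flat end invites this. Penetration could fall well short of travel, and labelling beads by stage position would build an overestimate into the calibration.

Over this distance, sharp, thin shanks tend to open straight cracks at nearly steady force. Blunt ones can make conical cracks, compress the gel and give slopes tens of times steeper. You can't correct depth from the slope, however, because friction also raises it, and results differ among labs.

Check in spare cuvettes of your own gel. Film from the side with DiI, 2 mg/mL in ethanol, allowing seconds for it to enter the cracks. Record force on the way out as well, since a substantial pull suggests friction or adhesion. For the real targets, use the calibrated side view to measure from surface to bead after the shank is out and the gel has settled.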